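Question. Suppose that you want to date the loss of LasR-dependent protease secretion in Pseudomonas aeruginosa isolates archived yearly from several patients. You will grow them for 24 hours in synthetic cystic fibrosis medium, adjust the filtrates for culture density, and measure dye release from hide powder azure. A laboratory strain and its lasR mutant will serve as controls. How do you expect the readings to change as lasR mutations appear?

Model answer. The assay records an end result, digested protein, that several agents can produce. When one route to an outcome closes, another may sustain it, and the loss looks slight. In nematodes, for example, silencing one neuron type can leave odour learning intact even though that neuron contributes, probably because others cover for it.

Here the closed route is LasR-dependent secretion. Proteases outside LasR control might keep releasing dye, although that explanation is untested. I would expect readings to fall in some lineages and stay near normal in others, where the loss would be dated too late or missed altogether.

Hide powder is known to miss lasR mutants in some clinical backgrounds even when it separates the laboratory pair, so these controls would give no warning. I would base the dates on casein and elastin, measuring clearing around 30 µL of filtrate on a disk on skim milk agar after 16 hours at 37°C, and digestion of Elastin-Congo Red at 495 nm. With thresholds set using clinical parent and mutant pairs, I would score a loss wherever both activities are low, whatever the hide reading.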